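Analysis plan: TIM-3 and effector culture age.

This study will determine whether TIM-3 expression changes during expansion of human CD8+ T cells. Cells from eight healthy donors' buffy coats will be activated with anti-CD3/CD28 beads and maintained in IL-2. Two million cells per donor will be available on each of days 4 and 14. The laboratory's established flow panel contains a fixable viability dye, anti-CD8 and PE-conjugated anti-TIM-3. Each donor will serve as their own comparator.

The natural first choice would be to compare TIM-3 intensity on intact cells. That endpoint alone could reverse the conclusion, since late effectors can display less TIM-3 while carrying a larger, mostly intracellular supply. We will therefore specify two endpoints.

Duplicate aliquots will undergo saturating surface staining, fixation, permeabilization and serum blocking. The total aliquot will then receive the PE conjugate for another 30 minutes, and the surface aliquot will receive buffer. Epitope and fluorophore stability will be verified, and the second stain will be titrated against knockdown cells.

S and T will denote surface and total medians after subtraction of identically processed fluorescence-minus-one controls. We will report S(day 14)/S(day 4) and T(day 14)/T(day 4) by donor. Claims about overall expression will rest on T. Because fixation affects binding, S/T will serve only as a relative indicator of location.

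Prior evidence is narrow, so no direction is assumed. Whole-cell immunoblots will validate T and replace it if staining fails, and confocal microscopy will assess localization.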